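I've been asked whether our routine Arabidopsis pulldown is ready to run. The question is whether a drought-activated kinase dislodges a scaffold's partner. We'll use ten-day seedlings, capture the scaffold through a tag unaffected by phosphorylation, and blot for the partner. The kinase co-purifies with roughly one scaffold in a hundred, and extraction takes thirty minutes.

Phosphorylation spoiling capture is the obvious worry, but this tag is immune. What bothers me is that one band will represent two populations. Merging unlike members gives a description that can be wrong for either. Averaged DNA-packaging profiles of yeast's unstable transcripts show a dip that confirmed members lack, possibly because some stable transcripts are misfiled among them.

Here the minority is what I want, and the kinase-free 99% will drown it. I suspect we would report no effect even if every bound scaffold lost its partner.

So it isn't ready. I'll pull down the kinase itself, check that binding survives our buffer, and compare partner per scaffold with and without drought. A drop, with scaffold per kinase steady, would indicate altered composition. Running the routine pulldown alongside should show whether the change is confined to the bound pool.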